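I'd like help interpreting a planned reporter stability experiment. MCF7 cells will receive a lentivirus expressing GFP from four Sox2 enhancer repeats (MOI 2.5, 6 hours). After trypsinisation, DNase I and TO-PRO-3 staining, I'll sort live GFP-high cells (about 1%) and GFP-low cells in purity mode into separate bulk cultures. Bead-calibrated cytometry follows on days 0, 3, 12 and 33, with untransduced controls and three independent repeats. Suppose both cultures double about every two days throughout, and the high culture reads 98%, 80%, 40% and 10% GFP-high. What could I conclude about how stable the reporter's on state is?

I picture myself as a GFP-high cell: I am detached, stained, pushed through a nozzle and replated. That could disturb my transcription for a day or two, but my existing GFP lasts long enough for the day 0 reading to reflect my earlier state. A brief shock also fits poorly with a steady month-long decline while I divide normally.

Could my dim neighbours simply outgrow me? They start at 2%, and reaching 20% by day 3 means a twelvefold change in the odds, or about 3.6 extra doublings. The whole culture manages only 1.5 in that time. Even reaching 90% by day 33 takes nearly nine extra doublings. With both cultures doubling every two days throughout, carryover cannot plausibly explain this.

I also wonder whether my brightness came from unintegrated vector, which dilutes as I divide. That matters if I am sorted within days of transduction, so I would allow a week or two beforehand. However, dilution with two-day doublings should largely erase that brightness by day 12, whereas 40% remain high and the decline continues at the same pace.

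I would conclude that the reporter's on state is impermanent: cells or their descendants really do leave it, with an apparent half-life of roughly ten days, or five divisions. That is a net rate, including any re-entry and the lag for GFP to clear. It describes the reporter, and does not by itself distinguish falling Sox2 activity from vector silencing. GFP-high cells emerging in the low culture would support switching in both directions.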